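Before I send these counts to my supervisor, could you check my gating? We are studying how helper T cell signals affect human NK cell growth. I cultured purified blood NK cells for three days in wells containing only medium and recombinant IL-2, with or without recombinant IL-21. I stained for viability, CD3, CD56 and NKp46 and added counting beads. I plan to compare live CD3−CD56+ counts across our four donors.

Your gate is suitable. NK cells can acquire CD3 and escape a negative gate when they share a culture with activated T cells. Your helper signals came from recombinant cytokines, so there was no activated T cell partner to supply it.

Select live singlets, then CD3−CD56+ cells, using the same boundaries in both conditions. This also removes any stray T cells left after purification. Calculate cells per well as (NK events/bead events) × beads added, adjusting for any fraction sampled. Then report each donor's ratio of counts with and without IL-21.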